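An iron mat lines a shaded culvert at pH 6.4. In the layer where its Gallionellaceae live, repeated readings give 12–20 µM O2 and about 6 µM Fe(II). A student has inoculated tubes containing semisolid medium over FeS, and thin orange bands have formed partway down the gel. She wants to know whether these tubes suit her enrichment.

Bands arise where oxygen diffusing downward meets Fe(II) diffusing upward, typically at 10–30 µM O2 and 5–7 µM Fe(II). The gel holds cells there, so a tube suits populations accustomed to those concentrations. Much more oxygenated mats call for liquid medium, where cells sink onto nearly anoxic FeS unless given an FeS-free shelf. Her cells cannot sink, and their habitat's 12–20 µM O2 and 6 µM Fe(II) already match the band. It follows that she should keep the semisolid tubes, confirm enrichment by qPCR and transfer the bands by serial dilution.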